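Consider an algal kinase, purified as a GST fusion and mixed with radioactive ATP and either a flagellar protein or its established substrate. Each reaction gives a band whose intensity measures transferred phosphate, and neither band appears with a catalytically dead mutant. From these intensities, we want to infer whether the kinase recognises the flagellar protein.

Cleave off GST, remove tag and protease, and compare with mock-treated enzyme on both substrates. The reason follows from the signal.

In the linear range, background-corrected intensity is I = aEtk, for detection factor a, active enzyme E, time t and substrate-specific rate k. GST preparations can raise the candidate's k alone, leaving positive controls normal wherever that fusion is used. Dead mutants set E to zero, revealing nothing about k.

Under matched conditions, division cancels aEt, so I(candidate)/I(established) = k(candidate)/k(established). An unchanged ratio after cleavage supports intrinsic activity. Losing only the candidate band indicates dependence on the tagged preparation.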